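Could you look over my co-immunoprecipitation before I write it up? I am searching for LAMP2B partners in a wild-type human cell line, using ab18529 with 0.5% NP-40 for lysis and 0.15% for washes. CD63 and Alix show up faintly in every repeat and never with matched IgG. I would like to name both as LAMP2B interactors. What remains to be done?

Writing this up now could award LAMP2B two partners that belong to LAMP2A. Your antibody can recover considerable LAMP2A, bringing CD63 and Alix along reproducibly while IgG stays clean.

1. Precipitate equal lysate portions with ab18529, anti-LAMP2A ab18528, pan-LAMP2 and IgG.
2. Probe every eluate for both isoforms, CD63 and Alix. LAMP2A in the ab18529 lane means that pulldown is mixed.
3. If so, knock out LAMP2A through exon 9A and repeat, verifying that the input retains LAMP2B and both candidates.
4. Name only those partners whose recovery survives LAMP2A loss and fails without LAMP2B.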